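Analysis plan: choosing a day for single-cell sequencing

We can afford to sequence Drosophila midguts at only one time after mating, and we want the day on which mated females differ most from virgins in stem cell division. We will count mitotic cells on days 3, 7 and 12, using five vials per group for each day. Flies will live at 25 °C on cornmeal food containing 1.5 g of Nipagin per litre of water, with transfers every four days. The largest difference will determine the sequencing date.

Every food surface will be examined daily through day 12, with any mucous film logged by group. Such film repeatedly forms in vials of virgin Drosophila females on one facility's preserved cornmeal, malt and syrup food. If it increases division in our virgins, simply taking the largest difference could select the day with the cleanest controls.

If all vials stay clear, we will choose from the original counts. Otherwise, we will repeat both groups on our usual food and on food with 3 g of Nipagin per litre of water, with solvent matched. We will compare film and mitoses by vial, and look for preservative effects on survival, egg laying and mitoses in clear mated vials. We will adopt the change for both groups if film and virgin counts fall without side effects. Persistent film or side effects will prompt a trial of fresh standard food every one or two days.

A coauthor asks, "Do we actually know why the virgins' food goes like that?"

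The cause is unsettled, although microbial growth is the likeliest explanation. We can see the film without identifying it, so we will book sequencing from a time course run in clear vials.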